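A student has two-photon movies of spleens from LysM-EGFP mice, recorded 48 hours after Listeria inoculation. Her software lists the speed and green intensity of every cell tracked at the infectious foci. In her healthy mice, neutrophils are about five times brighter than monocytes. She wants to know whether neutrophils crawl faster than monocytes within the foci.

**1. Why would the usual split into bright and intermediate tracks mislead her?**

In established splenic listeriosis, expect both populations to have largely overlapping brightness. Each speed average would mix cell types.

**2. How can she check?**

Evidence for this convergence is limited, so she should identify both populations by CD11b, Ly6G and Ly6C staining in healthy and matched infected spleens, then overlay their EGFP histograms at identical cytometer settings.

**3. What can she report if they overlap?**

She can report pooled myelomonocytic speed. Comparing subsets requires another label.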